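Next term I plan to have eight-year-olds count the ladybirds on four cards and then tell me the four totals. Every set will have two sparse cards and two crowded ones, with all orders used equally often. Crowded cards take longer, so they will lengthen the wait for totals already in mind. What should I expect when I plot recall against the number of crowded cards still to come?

Most people would draw that plot for each position and expect its slope to show forgetting. But which totals would I be plotting? A first total followed by two crowded cards must come from a sparse card. One followed by a single crowded card must itself come from a crowded card. So I would be changing the source of the total along with the wait.

With self-paced sums, children of this age remember answers to long problems worse than answers to short ones. I can't assume that for counting, so it is a risk to check. If it applies and adds to the effect of waiting, my plot will look flatter than the real forgetting.

I'll compare crowded and sparse cards in last place, where no later counting could produce a gap, remembering that their earlier cards differ. Equal recall there wouldn't settle the other places. Whatever that shows, I'll model position, the card's own crowding and later crowded cards together, and read forgetting from the last of those terms.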